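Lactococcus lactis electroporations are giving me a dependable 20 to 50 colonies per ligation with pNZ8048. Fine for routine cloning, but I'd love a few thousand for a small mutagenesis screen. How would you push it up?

I'd start by desalting a larger ligation and pooling five to ten electroporations, which together could get you there. Alongside, transform 10 ng of intact pNZ8048. At 10⁶ colonies per µg or better, concentrate on the ligation. Well below that, improve the cells first.

Ligate 0.5 to 1 µg of vector with a threefold molar excess of insert overnight at 16°C. Heat-inactivate, column-purify, elute in 10 to 20 µL of water, and use 2 µL per pulse. Include a vector-only control to measure background.

For better cells, grow at 30°C in GM17 with 0.5 M sucrose and 1 to 2.5% glycine, choosing the highest level that still allows reasonable growth. Harvest at OD600 0.3 to 0.5, wash in ice-cold 0.5 M sucrose with 10% glycerol, and concentrate a hundredfold. A 30 minute treatment with 100 mM lithium acetate and 10 mM DTT in sucrose buffer before washing often helps further.

Pulse 40 µL in a 2 mm cuvette at 2 to 2.5 kV, 25 µF and 200 Ω. Immediately add 1 mL of GM17 with sucrose, 20 mM MgCl₂ and 2 mM CaCl₂, recover for two hours, and plate everything on 5 µg/mL chloramphenicol.

If you still fall short, build the library in E. coli MC1061 and transform the pooled supercoiled plasmid, though inserts toxic to E. coli may drop out.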